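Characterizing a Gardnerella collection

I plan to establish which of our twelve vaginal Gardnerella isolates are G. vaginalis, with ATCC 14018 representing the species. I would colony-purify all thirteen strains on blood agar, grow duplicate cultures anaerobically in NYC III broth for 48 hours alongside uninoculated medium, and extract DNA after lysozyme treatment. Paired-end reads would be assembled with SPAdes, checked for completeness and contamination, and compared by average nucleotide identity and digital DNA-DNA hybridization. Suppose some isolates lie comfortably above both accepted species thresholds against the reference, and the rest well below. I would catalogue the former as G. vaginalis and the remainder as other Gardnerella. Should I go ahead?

Let's follow one isolate from the plate to the sequencer. Gardnerella forms tiny colonies, and several species can share one vaginal sample, so we could pick two neighbours together. Colony purification makes that unlikely. Close relatives can slip past a contamination check, but a substantial mixture would also tend to give an inflated, fragmented assembly.

The cells then spend 48 hours in rich broth, where they may acidify the medium, clump and begin to die. That would matter if we were measuring expression, but a starved or recently dead cell still carries the same genome, and a few mutations cannot move it across a species boundary. The serum in NYC III might contribute a little horse DNA, but that would not align to the reference, and the uninoculated medium covers growth of contaminants. Next comes lysozyme, which some cells may resist. In a pure culture, the cells that open represent those that stay shut, so we mainly lose yield, and the completeness check would expose a serious shortfall.

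At the comparison, we might worry that Gardnerella species are nearly indistinguishable by 16S, but whole-genome measures separate them much better. ATCC 14018 is the type strain of G. vaginalis, so it is the right anchor for the name. Values near the boundaries of roughly 95 to 96 percent identity and 70 percent hybridization would be awkward, as would disagreement between the measures, but your supposed results involve neither. Falling below the thresholds does not itself establish the genus, though these isolates are already identified as Gardnerella, and your label makes no claim that the remainder form one species.

I would go ahead as planned. The risk of misassigning isolates with such clear separation looks low, and I am confident that the proposed labels fit the evidence.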